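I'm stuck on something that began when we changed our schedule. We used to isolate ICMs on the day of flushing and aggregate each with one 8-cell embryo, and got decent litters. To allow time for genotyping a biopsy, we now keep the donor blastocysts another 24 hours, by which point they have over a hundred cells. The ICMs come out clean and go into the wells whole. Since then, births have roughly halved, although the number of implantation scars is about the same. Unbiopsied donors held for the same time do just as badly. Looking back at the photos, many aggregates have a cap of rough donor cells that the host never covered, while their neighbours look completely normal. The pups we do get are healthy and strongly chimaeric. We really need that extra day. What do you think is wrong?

Your ICMs have most likely grown primitive endoderm on one face during the extra day, so orientation now matters. Endoderm touching the host gets enclosed, but facing outward it stays where trophectoderm should be. Random pairing would explain rough caps beside normal neighbours. Capped embryos still implant, so scars stay constant while births fall. Your controls clear the biopsy.

To check, stain a few capped and normal aggregates for GATA4 or SOX17. A positive cap supports this, whereas a negative one suggests sheer size or residual trophectoderm (CDX2).

I'd try these in order:

1. Place the endoderm against the host. Use a live reporter such as Pdgfra-H2B-GFP, since morphology alone may not be reliable. Under fluorescence, turn that face towards the blastomeres in M2 with 300 µg/ml phytohaemagglutinin, nudge until they stick, rinse and recheck in the well.
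2. Without a reporter, move the waiting day. Isolate and aggregate on the day of flushing, genotype a biopsy or the lysed trophectoderm during overnight culture, and transfer only the ones you want. This costs extra hosts but restores your proven conditions.
3. Otherwise, try breaking up the layer. Loosen ICMs in calcium- and magnesium-free medium, with brief trypsin if needed, and aggregate small clumps of inner cells. Sandwiching between two hosts might help enclosure, though it may dilute donor contribution.
4. If aggregation still fails, inject about ten dissociated cells into each host blastocyst, or vitrify donors after biopsy until genotypes arrive.

Run your chosen fix beside unoriented, held ICMs and score enclosure the next morning, before committing recipients. Meanwhile, transfer capped and normal aggregates separately to see whether the caps account for the losses.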